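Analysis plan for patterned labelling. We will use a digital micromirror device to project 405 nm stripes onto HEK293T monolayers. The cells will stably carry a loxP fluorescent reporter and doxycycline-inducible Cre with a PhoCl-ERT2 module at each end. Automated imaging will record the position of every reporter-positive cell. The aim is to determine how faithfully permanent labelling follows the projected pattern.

Pattern fidelity will be analysed only after light-dependent recombination is confirmed. In this cell system, Cre enclosed on both sides can photoconvert yet leave the reporter unswitched, so crisp red stripes will count only as evidence of illumination.

We will image PhoCl immediately after exposure, before the red fades. On day five or six after induction, we will score cultures given nothing, light, doxycycline, or both, alongside constitutive Cre. Failure of constitutive Cre will prompt work on the reporter or delivery. Expressed PhoCl that stays green will prompt correction of the projector's light.

If both checks pass and light adds enough recombination over doxycycline alone, the line will be retained. If light adds none above a low background, we will have identified the failure, though not its mechanism, and will substitute Cre-PhoCl-ERT2-ERT2. Its full-length Cre has an unblocked N-terminus and loses both anchors in one cleavage.

The replacement leaks, so we will sort low expressers before reporter delivery and test 2 and 10 nM doxycycline. Because lower expression also thins labelling within stripes, we will adopt the lowest dose that still defines their edges.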